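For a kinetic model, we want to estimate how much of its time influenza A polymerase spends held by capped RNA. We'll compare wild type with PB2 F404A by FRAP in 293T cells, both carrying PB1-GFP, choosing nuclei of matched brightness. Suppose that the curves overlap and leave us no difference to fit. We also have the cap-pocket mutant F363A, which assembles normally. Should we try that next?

Most people would first ask about unequal expression of the tagged subunit, but matching brightness takes care of that.

I'm more concerned about swapping mutants until one shows an effect. Functions within a protein lean on common parts, so that search favours the variant with the most collateral damage, all of which gets booked to the intended target. The gene regulator YAP offers a warning: a mutation used to detach its partner TEAD also weakens association with another, SRF, and abolishes responses that survive TEAD depletion.

In your model, release from any slow nuclear partner would be counted as release from caps, inflating the cap-bound time. F363A invites just that mistake. Its trimers form normally but keep little RNA polymerase II (Pol II), and they move about four times faster, probably in part because of it. F404A retains Pol II, and its ordinary mobility may be the true answer.

Your next step should be to establish whether your F404A is really defective, since labs get different results for unknown reasons. Measure cap binding directly, and cap-dependent transcription with a minigenome reporter, both against wild type. Then isolate complexes through PB1 and quantify endogenous serine-5-phosphorylated Pol II per complex. If the cap activities are gone and Pol II remains, report that cap binding probably contributes little to average mobility. If they persist, try H357A/E361A, which assembles but gives no cap-dependent reporter expression. Its Pol II association and mobility are untested, so put it through the same assays before fitting its curves.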